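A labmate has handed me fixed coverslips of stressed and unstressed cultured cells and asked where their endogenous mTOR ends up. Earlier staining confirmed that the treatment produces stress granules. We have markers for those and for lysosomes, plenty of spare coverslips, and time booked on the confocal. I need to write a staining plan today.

One trusted mTOR antibody could show me just one pool, even if it passes a knockdown test. I will therefore use 7C10 with LAMP1 for lysosomes, and sc-1549-R with G3BP1 for granules. Both mTOR antibodies are rabbit, so each gets its own identically treated coverslip in every condition. I will measure enrichment over nearby cytoplasm separately, without comparing brightness between antibodies. Since the case for their selectivity is qualitative, I will confirm that each pattern appears in our cells and fades when mTOR is depleted.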